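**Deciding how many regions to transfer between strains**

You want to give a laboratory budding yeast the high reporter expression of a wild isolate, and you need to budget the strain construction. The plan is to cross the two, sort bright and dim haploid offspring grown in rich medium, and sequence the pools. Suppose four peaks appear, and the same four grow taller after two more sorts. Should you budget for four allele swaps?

Peaks arise because sorting enriches chromosome segments whose alleles, taken together, push fluorescence up or down. After a single meiosis those segments are long. Re-sorting selects the same segments again, so signals grow while most positions and directions stay put. Four stable peaks therefore do not establish four loci.

**What is missed.** For TDH3 reporter expression in budding yeast grown in YPD, one meiosis shows considerably fewer loci than three, even with two added sorts. Start from three for other reporters too.

**Remedy.** Sporulate the hybrid, isolate the spores and let them mate overnight on YPD. Continue without selecting on expression until the third meiosis is complete. Sort the upper and lower 5% by size-corrected fluorescence, include a random sort to estimate the false discovery rate, and sequence.

**Check.** Not every lab sees the same benefit, so run single-meiosis offspring alongside. Expect clearly more peaks from the intermated cells at the same false discovery rate, and move later effort to replicates if there is no gain. Hold the construction budget until that comparison is in, then base it on the better-resolved map.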